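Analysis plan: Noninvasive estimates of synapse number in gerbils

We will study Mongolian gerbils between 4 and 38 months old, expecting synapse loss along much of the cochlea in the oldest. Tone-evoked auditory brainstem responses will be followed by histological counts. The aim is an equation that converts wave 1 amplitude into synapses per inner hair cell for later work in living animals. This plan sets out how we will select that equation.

Stimulus level will be selected against histology. In CBA/CaJ mice of mixed ages and noise histories, at 16 and 32 kHz, wave 1 predicts broad loss better at 60 than at the standard 80 dB SPL. That advantage may not extend to gerbils or lower frequencies, so we will check whether the standard level costs us accuracy.

Each ear will be recorded at 60, 70 and 80 dB SPL, with 5 ms pips and 512 artifact-free trials, and its threshold will be determined. For each level, we will regress counts on amplitude and calculate cross-validated root-mean-square error, using identical folds split by animal. We will then repeat the comparison with age and response threshold as covariates.

An advantage for 60 dB in both analyses will indicate synapse information beyond those factors. An advantage only before adjustment will support prediction while leaving specificity unresolved, because controlling for age also removes true differences in counts.

We will adopt 60 dB if it predicts best, and retain our standard level if it never wins.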